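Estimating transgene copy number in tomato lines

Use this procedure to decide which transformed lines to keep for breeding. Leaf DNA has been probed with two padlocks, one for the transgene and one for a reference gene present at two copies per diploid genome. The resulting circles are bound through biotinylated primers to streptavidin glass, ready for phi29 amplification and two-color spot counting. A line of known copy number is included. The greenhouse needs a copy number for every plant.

1. Amplify in 15% PEG 4000, because a trustworthy ratio requires about one bright, round spot per bound circle. Ordinary buffer lets products smear over this glass into faint, lobed patches. These get lost or counted repeatedly, and the errors need not cancel between colors. Compaction oligonucleotides are a poor replacement.
2. Make each 50 µl from 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of polymerase (10 U/µl) and 27.75 µl of water. Incubate for two hours at 37 °C, sealed and humidified to prevent evaporation.
3. When changing slide type, test 0, 10, 15 and 20% PEG for the most numerous, brightest, roundest spots, since the optimum is known for just one.
4. Wash twice, stain both products and count three or more fields to average out uneven coverage. Repeat with less sample if spots touch.
5. Calculate transgene spots divided by reference spots. Divide this by the known line's ratio and multiply by its copy number. This corrects for differences in ligation and capture, which PEG does not address.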